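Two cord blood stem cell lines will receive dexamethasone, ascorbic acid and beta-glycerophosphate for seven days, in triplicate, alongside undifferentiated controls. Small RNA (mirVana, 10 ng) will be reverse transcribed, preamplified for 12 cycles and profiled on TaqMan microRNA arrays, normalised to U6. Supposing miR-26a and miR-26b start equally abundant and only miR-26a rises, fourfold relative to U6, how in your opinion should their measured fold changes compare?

The obvious expectation is that miR-26a will read about fourfold higher after differentiation, a fall of two cycles in its U6-normalised Ct, while miR-26b will stay near onefold.

What could undo this is cross-detection. The two microRNAs are close relatives, so if the miR-26b assay also picked up miR-26a, it would report a rise that had not occurred. However, they differ at an internal position and at the 3′ end. The stem-loop reverse transcription primer is sensitive to that end, and the PCR primer and probe add further discrimination, so cross-detection should be a few percent at most, as a rough estimate.

With equal starting amounts, that is too little to matter. Even at 5% in each direction, the miR-26b signal would go from 1.05 to 1.20 units, or about 1.14-fold, while miR-26a would go from 1.05 to 4.05, or about 3.9-fold. The shift in miR-26b would be about 0.2 cycles, within ordinary replicate scatter. A false twofold rise would require its assay to detect miR-26a half as well as its own target, or miR-26a to start in large excess, and neither applies here.

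The twelve preamplification cycles do not change the comparison, because any consistent assay-specific bias affects treated and control samples alike and cancels in the fold change. Both microRNAs are also normalised to the same U6 value, so normalisation cannot create or erase a difference between them.

The straightforward reading holds. In both lines, miR-26a should measure about fourfold up and miR-26b essentially unchanged.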